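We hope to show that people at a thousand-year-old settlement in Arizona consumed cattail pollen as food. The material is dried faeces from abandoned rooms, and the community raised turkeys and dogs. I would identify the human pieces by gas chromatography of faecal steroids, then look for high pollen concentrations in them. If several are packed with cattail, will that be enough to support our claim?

Add a host DNA check before attributing that pollen to people. Your claim needs a human producer, and dogs shared the settlement. In Neolithic and Bronze Age Britain, coprolites classified as human by lipids can contain abundant dog DNA. Whether your desert material behaves that way is something to test, and the British conflict alone is no reason to overturn local identifications.

Split an interior sample from each relevant piece between steroid analysis and shotgun sequencing. Begin with around 2–4 million reads, and include adjacent room fill and a blank. Compare dog with human reads throughout, checking both for ancient damage.

Suspect contamination if dog reads are undamaged or similarly plentiful in the blank. Leave the producer undecided if the fill is as rich in dog DNA as the specimen. Where host reads are too scarce, say that only steroids support the identification.

If damaged dog reads clearly outweigh human reads and both controls, give both results and set the piece aside as possibly canine. Build your cattail argument on pieces with damaged human DNA and little dog DNA.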